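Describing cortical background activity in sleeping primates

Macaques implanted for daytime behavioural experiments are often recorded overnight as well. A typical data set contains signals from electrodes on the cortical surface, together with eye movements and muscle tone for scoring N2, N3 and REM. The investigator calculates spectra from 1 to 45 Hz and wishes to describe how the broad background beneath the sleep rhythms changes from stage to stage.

Picture the log-log spectrum as a terrace ending in a hillside. A line drawn through both becomes steeper when the terrace shortens, even if the hillside keeps its gradient. A single slope thus mixes two properties.

To separate them, fit oscillatory peaks together with log10 P(f) = b − log10(k + f^χ). The offset is b, the hillside's gradient is χ, and the terrace ends at the knee frequency, k^(1/χ). Take knee frequency as the primary outcome and compare stages within each animal.

Human intracranial sleep supplies the working hypothesis. The knee falls substantially in N3, whereas χ changes little among N2, N3 and REM. Rankings obtained from straight lines, whether broadband or confined to 30–45 Hz, do not predict χ.

This pattern is tentative even in humans and needs verifying in macaques. Confirm that a bend is visible, that its estimate lies within the fitted range, and that BIC favours it over k = 0. Present both models' exponents alongside the knee, and judge the stability of χ against a predefined equivalence margin.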